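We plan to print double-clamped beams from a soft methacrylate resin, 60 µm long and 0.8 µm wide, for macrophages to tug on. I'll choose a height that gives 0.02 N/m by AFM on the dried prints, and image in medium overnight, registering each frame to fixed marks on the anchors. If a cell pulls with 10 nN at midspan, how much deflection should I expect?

Overnight stage drift is the usual fear, but registering to the anchors takes care of it. What I'd question is predicting a submerged structure's movement from its dry behaviour. Polymer that contracts between two supports can end up stretched, and so harder to push aside, and soaking may undo part of that.

Your dry figure predicts 0.5 µm, and I suspect you'll see more. Slender IP-PDMS beams drop to about a sixth of their dry stiffness in liquid, probably by this route. If yours did likewise, 10 nN would move them 3 µm, which you would misread as 60 nN. That factor belongs to one material, shape and process, however, so it can't give you a firm prediction.

To get one, repeat the AFM measurement under liquid, pushing at midspan in the direction the cells will pull. Have tipless cantilevers available down to about 0.003 N/m, so that one is within threefold of the beam, and check linearity out to a few micrometres. Measure again after a night in warm medium. IP-PDMS hardly changes further, but your resin might. Don't replace or adjust the result with a model that leaves out prestress, since those can be three to eight times too low for wet IP-PDMS. The deflection to expect is the one at 10 nN on your wet curve.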